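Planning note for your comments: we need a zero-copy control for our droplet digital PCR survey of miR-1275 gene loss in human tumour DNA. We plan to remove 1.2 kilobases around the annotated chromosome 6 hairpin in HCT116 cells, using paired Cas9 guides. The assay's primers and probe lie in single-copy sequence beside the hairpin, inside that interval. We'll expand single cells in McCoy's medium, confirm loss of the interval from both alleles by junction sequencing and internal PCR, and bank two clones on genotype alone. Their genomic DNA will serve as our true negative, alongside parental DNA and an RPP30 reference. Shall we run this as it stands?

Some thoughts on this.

What does this control have to do? It only has to lack the amplicon while giving a normal reference signal. The primers and probe sit in single-copy sequence inside the deletion. So relatives of the hairpin elsewhere should not produce positive droplets.

Could a third allele survive? HCT116 is nearly diploid, so I expect two copies. Any extra intact copy would show in the internal PCR. The same holds for a fragment that inverted or reinserted elsewhere. Junction sequencing alone could miss those events, but the plan uses both tests.

Could the excised piece linger as a circle? The founding cell would hold only a few copies. Growing it to a million cells takes about twenty doublings. A well with 30 nanograms of DNA samples roughly five thousand cells. A few nonreplicating circles would contribute far less than one molecule per well.

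What about a mixed clone? One percent of unedited cells would put about a hundred target copies into that much DNA. An ordinary internal PCR should detect that. The first droplet run would expose lower levels too.

Might the deletion stop the cells growing? I know of no reason to think this small interval is essential. A modest growth or expression change would not matter, since the product is DNA. That makes banking on genotype reasonable.

Does the mismatch repair defect matter? It mainly causes point mutations and small changes in repeats. It cannot restore a missing 1.2 kilobases. A new mutation in the short RPP30 amplicon is very unlikely, and there are two clones. Even a shift in reference copy number would leave a zero target count at zero.

I find no risk large enough to change the design, and I am confident it should give a true negative. Yes, run it as it stands.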